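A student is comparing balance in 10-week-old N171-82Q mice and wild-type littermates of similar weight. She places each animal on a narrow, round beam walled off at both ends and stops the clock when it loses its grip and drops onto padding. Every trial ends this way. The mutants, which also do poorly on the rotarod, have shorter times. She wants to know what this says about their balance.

When a clock stops at a destination, travel time equals distance divided by speed. Sliding or rushing may then flatter impaired animals, and young N171-82Q mice can indeed descend poles faster than controls.

This clock stops at a fall. If unrecoverable slips occur at a roughly constant rate λ, the expected time is 1/λ. Worse balance raises λ and shortens the time, with no finish to rush toward.

She should therefore compare per-mouse means with a two-sided test and read shorter times as poorer balance. Laboratories' findings vary, so she should confirm this in new animals.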